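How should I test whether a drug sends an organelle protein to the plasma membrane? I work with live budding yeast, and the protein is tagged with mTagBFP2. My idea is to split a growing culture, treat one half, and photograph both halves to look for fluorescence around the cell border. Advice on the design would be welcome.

Build a matched GFP fusion before drawing conclusions. Many mTagBFP2 organelle fusions in live budding yeast can show a surface ring that comes and goes between experiments, so one comparison can mimic a drug effect. The tag is the probable cause, but blue background is possible. When the ring appears, image the untagged parent under identical conditions in that session, and treat a ring there as background. Keeping promoter, linker, terminus and copy number the same, image both fusions with and without drug on several days, counting ringed cells daily. Claim movement only if the drug reproducibly increases surface GFP too.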